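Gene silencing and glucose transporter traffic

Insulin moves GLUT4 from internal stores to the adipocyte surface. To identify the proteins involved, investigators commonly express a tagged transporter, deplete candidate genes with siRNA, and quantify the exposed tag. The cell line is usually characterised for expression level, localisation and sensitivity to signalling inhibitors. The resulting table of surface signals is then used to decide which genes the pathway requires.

Such characterisation does not establish sensitivity to gene depletion, and a normal-looking reporter may yield many false negatives. Qualify it by silencing about ten known regulators in reporter and parental cells. Divide each signal by its non-targeting control, then regress tag responses on parental endogenous GLUT4 responses. Require a slope near one and scatter consistent with replicate noise. Compare endogenous transferrin receptor likewise, since agreement for this cargo alone implicates the reporter. Evidence of blunting rests on one construct, so test each line, and repeat important negatives in parental cells.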